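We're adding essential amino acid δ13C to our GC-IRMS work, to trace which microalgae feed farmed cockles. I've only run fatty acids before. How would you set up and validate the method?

I'd use acid hydrolysis followed by N-acetyl methyl ester derivatisation, which adds little carbon, and target Ile, Leu, Lys, Phe, Thr and Val. Trifluoroacetyl esters chromatograph well, but their fluorine shortens reactor life. Test early whether your algae are distinguishable, because related species often overlap.

- Freeze-dry cockle foot muscle and harvested algae. Start with about 2 to 5 mg of muscle or 5 to 10 mg of algae, defatting rich samples.
- Hydrolyse in 6 M HCl under nitrogen at 110 °C for 20 hours, adding norleucine as an internal standard. Clean up algae and seston by cation exchange.
- Esterify in acidified methanol at about 75 °C for an hour, then acetylate with acetic anhydride, triethylamine and acetone (1:2:5) at 60 °C for ten minutes. Keep everything dry and the blowdown gentle, since the early derivatives evaporate easily.
- Use a mid-polarity to polar column such as a DB-35 or VF-23ms, with combustion near 1000 °C. Confirm peaks by GC-MS and check Leu and Ile separation. If Ile is poorly resolved, adjust the oven ramp or column rather than dropping it, because telling diatoms from prasinophytes can depend on it. Retain the nitrogen oxide reduction step, since these interfere with CO2 masses.

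The main change from fatty acid methyl esters is that acetylation fractionates carbon, so simple mass balance isn't enough. Derivatise amino acids of known δ13C with every batch, using the same reagents, and calculate a correction for each.

For validation, run blanks, a dilution series to establish the usable peak range, and at least five independent preparations of cockle and algal material across several days. Inject in triplicate, with standards every five or so samples, aiming for about 0.5‰ precision and within 1‰ between batches. Exchange a few samples with an established laboratory.

Then analyse at least five independent cultures per alga, centre each sample on its six amino acid mean, and cross-validate a discriminant model before fitting mixtures. Your algae may depend on different amino acids for separation, so before omitting any, recentre on those remaining and refit. Compare the confusion matrices pair by pair, since good overall accuracy can hide two merged sources. A known-diet trial, long enough for tissue turnover, is the strongest final test. Where algae overlap, pool them or add your fatty acid markers.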